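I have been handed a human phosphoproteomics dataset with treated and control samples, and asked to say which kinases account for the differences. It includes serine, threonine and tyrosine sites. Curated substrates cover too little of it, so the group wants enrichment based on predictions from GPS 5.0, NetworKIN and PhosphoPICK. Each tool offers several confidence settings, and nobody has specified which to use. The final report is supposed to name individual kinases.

Naming individual kinases requires substrate sets that differ. My instinct is to set everything to high, and that usually helps. However, GPS tyrosine sets converge as the cutoff tightens, linking distant kinases, so I need to measure before choosing.

First, I'll get unfiltered scores on one reference proteome and retain known phosphosites. Each predictor and kinase class gets its own analysis.

Second, I'll apply each tool's low, medium and high settings. In GPS, those are false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. I can't equate one tool's "high" with another's.

Third, I'll calculate the Jaccard index, J = intersection/union, for every pair, and count kinases reaching about 0.5 with any partner. Independent sets covering fractions p and q of sites would give J ≈ pq/(p + q − pq), which is my baseline. J rises whenever tightening strips unshared sites proportionally faster than shared ones.

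Fourth, I'll draw the overlapping pairs as a network. I expect close paralogs in NetworKIN's clusters and mixed families in the GPS tyrosine ones.

Fifth, I'll count kinases per site at high stringency, bin sites by how many databases list them, and compare adjacent bins with Kolmogorov-Smirnov tests. Counts rising with listings would suggest study bias. That wouldn't prove it causes convergence, since PhosphoPICK has the bias yet separates normally. Wherever overlap rises, I'll remove the most connected sites and recalculate to look for a common core.

Finally, I'll take the cutoff with the least overlap and acceptable coverage. My starting points are low for GPS tyrosine, medium or high for PhosphoPICK tyrosine, and high elsewhere, watching for phosphotyrosine losses in NetworKIN.

I won't demand consensus, because these tools agree poorly. The report will group inseparable kinases and explain that distinguishable predictions aren't necessarily correct.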